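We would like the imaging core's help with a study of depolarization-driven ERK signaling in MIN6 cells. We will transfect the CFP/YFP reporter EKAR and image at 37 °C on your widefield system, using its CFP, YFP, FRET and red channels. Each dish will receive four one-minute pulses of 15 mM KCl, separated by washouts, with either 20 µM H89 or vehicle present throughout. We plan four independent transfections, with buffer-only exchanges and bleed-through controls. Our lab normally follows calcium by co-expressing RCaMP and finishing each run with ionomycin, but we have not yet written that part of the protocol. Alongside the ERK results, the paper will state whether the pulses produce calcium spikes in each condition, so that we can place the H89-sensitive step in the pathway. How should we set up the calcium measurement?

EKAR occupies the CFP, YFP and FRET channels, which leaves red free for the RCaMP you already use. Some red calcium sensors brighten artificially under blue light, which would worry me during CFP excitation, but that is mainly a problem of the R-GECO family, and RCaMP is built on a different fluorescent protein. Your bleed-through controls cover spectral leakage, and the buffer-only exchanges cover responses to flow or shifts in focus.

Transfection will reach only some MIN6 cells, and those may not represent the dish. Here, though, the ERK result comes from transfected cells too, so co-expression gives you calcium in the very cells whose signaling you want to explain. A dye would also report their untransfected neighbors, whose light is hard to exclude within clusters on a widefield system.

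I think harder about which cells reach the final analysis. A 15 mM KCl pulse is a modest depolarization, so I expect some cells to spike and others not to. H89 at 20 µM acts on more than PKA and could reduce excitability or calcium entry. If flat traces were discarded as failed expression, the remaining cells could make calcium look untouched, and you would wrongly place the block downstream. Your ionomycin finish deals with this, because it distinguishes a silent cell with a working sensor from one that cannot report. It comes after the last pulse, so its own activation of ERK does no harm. But would a working RCaMP see a spike that H89 had only made smaller? Its affinity is around a micromolar, so a rise of a hundred nanomolar from rest might barely register. Ionomycin floods the cell, and vehicle dishes test only the undiminished response. Both controls could pass while real spikes went unseen under H89, and you would report that calcium had been abolished when it might still be signaling.

I would therefore score spikes with a high-affinity indicator such as YC-Nano50. It uses CFP and YFP, so co-express it with RCaMP in sister dishes lacking EKAR, and give them identical pulses with H89 or vehicle. Count reversible, pulse-locked ratio rises that exceed those in buffer-only exchanges, using the closing ionomycin to confirm that the sensor wasn't already saturated at rest. Keep RCaMP in the EKAR dishes to follow larger rises. If only YC-Nano50 responds under H89, report that spikes persist in parallel cells, without claiming that their size is unchanged.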